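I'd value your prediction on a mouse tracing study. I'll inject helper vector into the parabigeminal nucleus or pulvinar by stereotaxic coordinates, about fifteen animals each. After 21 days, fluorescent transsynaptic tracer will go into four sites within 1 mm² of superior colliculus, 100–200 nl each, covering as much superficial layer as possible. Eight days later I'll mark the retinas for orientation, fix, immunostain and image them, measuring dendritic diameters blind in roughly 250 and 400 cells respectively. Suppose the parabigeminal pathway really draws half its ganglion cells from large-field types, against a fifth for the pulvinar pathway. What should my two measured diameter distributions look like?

You should see two overlapping distributions covering much the same range, with the parabigeminal one clearly shifted towards larger diameters. Roughly 125 of its 250 cells should be large-field, forming a broad shoulder or second peak, against about 80 of 400 forming a right-hand tail in the pulvinar group. The parabigeminal median should lie near the boundary between the size classes, while the pulvinar median sits among the smaller cells.

That follows because both samples mix small and large types, only with different weights. I did wonder about retinal position, since dendritic fields vary in size across the retina, notably among alpha cells. To create or cancel your difference, though, the groups would have to sample systematically different regions. The collicular injections largely set which part of the retina is labelled, and you're using the same broad, four-site pattern in both. Variation in placement across fifteen animals each should mostly add scatter. Large-field types are also roughly twice the diameter of small ones, so modest offsets in position would blur the peaks without undoing a shift from a fifth to a half.

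A thirty-point difference is large against a sampling error of roughly four points, even allowing for some extra variation between mice. Plot the cumulative distributions and compare them with animal as the unit, and the parabigeminal curve should lie visibly to the right.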